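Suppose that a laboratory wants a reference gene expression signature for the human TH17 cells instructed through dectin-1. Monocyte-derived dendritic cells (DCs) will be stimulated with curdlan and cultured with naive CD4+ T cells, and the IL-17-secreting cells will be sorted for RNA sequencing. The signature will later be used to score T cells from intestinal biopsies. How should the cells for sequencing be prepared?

The signature will describe whichever cells the culture produces, and that depends on how long the DCs are primed before they meet T cells. With a convenient 3 h of priming, about three quarters of the IL-17+ cells also make IFN-γ. With 48 h, only about a fifth do. Briefly primed DCs supply too little active TGF-β, which restrains co-production. A same-day setup would therefore build the schedule into the signature, and every biopsy score would inherit it.

Prepare the cells as follows.

1. Prime DCs with curdlan for 48 h. Keep a 3 h control from the same donors, and wash both sets identically.
2. Culture the DCs 1:1 with naive CD4+ T cells for five days.
3. Include 3 h wells given 20 ng/ml active TGF-β1, which lowers co-producers to about a fifth. Check this reversal before crediting curdlan with any IFN-γ program in the short arm.
4. Include 48 h wells given 5 µg/ml anti-TGF-βRII, which raises co-producers to about two thirds and confirms the dependence from the other side.
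5. Assay active TGF-β with reporter cells. An ELISA of acid-treated supernatant gives total TGF-β, which is similar in stimulated and unstimulated DCs at 24 h.
6. Before sorting, stain an aliquot and record both the total IL-17+ frequency and the fraction of IL-17+ cells making IFN-γ.

Keep type I interferon blockers and excess IFN-β out of the reference cultures, since long priming does not hold co-production down under either condition.

Which schedule better resembles infection in the body is unsettled, so the name of the signature should carry its conditions. Sequence the 48 h arm as the reference, use the 3 h arm as its comparator, and describe the result as the signature of TH17 cells induced by DCs primed with curdlan for 48 h.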